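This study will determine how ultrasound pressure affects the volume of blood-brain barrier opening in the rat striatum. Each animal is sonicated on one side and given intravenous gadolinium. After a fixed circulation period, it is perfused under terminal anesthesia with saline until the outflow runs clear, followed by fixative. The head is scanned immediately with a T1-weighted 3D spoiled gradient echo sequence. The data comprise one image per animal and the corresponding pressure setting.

Openings will be outlined directly on the spoiled gradient echo images. In a living animal, this sequence can overstate an opening because vessels containing gadolinium appear bright, which is a reason to choose a turbo spin echo that suppresses flowing blood, such as T1-SPACE. Here, perfusion has washed out the blood and nothing is flowing. Flow suppression would add nothing, and the standard sequence is appropriate.

The analysis will proceed as follows.

1. We will review each image for motion of the specimen, trapped air and incomplete coverage, and confirm from the records that perfusion was completed.
2. We will verify that the intervals between sonication, injection, perfusion and imaging were consistent. Gadolinium continues to diffuse through tissue after death, so delayed scans will be flagged.
3. We will correct smooth intensity variation from the coil and align an anatomical atlas to each image.
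4. An analyst unaware of the pressure setting will define a search region covering the whole beam path and mirror it onto the untreated hemisphere. Ventricles and choroid plexus will be excluded from both.
5. Voxels exceeding the mirrored mean by three of that region's standard deviations will count as enhanced. The analyst will inspect them in three planes and retain separate patches within the beam path.
6. Opening volume will equal the number of accepted voxels multiplied by the voxel volume. We will also report contrast-to-noise ratio as (target mean − mirrored mean) / noise standard deviation.
7. We will regress volume on pressure, treating each animal as one observation, and report the slope with its confidence interval.

Outlining methods perform unevenly across laboratories, so we will check that the untreated side lacks comparable foci and repeat the analysis at thresholds of two and four standard deviations. The results will describe the extent of enhancement and will not be interpreted as permeability or gadolinium concentration.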